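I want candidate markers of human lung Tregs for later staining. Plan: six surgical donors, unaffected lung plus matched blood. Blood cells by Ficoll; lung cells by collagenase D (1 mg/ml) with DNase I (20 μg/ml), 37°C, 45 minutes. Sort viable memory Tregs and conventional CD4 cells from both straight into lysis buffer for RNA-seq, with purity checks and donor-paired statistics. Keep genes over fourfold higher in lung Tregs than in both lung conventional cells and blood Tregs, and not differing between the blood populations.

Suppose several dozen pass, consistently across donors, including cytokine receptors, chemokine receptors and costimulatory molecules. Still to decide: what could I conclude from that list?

Let's follow a lung Treg. It loses its blood supply, waits, gets minced, then spends 45 minutes warm among enzymes and damaged cells. It switches on FOS, JUN and heat-shock genes, which its blood counterpart largely doesn't. Cold sorting slows that response, and lysis stops it.

Could we be listing that experience? The conventional lung cell takes the same journey, so shared responses cancel when we demand a fourfold difference between them. An artefact must be strongly Treg-selective. A few rapidly inducible genes, perhaps 4-1BB, could qualify, but 45 minutes is unlikely to build a whole receptor programme or erase the cell's existing identity.

Our cell might also lose surface proteins to digestion. Collagenase D is relatively gentle, and we're measuring RNA, so with clear sorting gates this matters mainly for later staining.

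We can therefore conclude that these are credible candidate markers, with transcripts enriched in lung Tregs over both lung conventional cells and blood Tregs, and most probably reflect the state in tissue. We haven't shown that they are unique to lung, present on every Treg or expressed as protein. We'd take the receptors forward, staining alongside FOXP3 and including promptly fixed sections to check the inducible ones.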